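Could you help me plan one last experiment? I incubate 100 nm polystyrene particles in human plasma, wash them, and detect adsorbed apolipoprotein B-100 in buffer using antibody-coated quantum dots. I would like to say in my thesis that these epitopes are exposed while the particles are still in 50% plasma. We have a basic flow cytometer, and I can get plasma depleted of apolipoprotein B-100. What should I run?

Your washed particles may greatly exaggerate exposure. Even in depleted plasma, plan for only a fifth to a twentieth of your present fluorescence.

1. Start around 10¹² particles/mL and keep the concentration constant. Lone particles are barely detectable, so you want many per event.
2. Confirm that a twentieth of your buffer signal clears background.
3. Label to saturation in buffer and in depleted 50% plasma, then compare them unwashed.
4. Test protein retention by exposing to plasma, washing and labelling in buffer.
5. Test optical interference by labelling, washing and then adding plasma.

If both tests give buffer-level brightness and no free target remains, report that plasma impedes antibody access.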